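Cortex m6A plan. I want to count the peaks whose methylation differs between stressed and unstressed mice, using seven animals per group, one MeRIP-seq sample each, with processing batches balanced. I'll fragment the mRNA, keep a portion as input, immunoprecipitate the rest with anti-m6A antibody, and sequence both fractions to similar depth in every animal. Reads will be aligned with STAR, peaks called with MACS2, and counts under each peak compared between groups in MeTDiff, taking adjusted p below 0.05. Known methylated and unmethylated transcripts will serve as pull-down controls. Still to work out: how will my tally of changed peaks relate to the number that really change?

What I actually measure is the share of fragments recovered by an antibody. That responds to methylation, but also to pull-down efficiency, background binding and library sampling. Inputs correct for expression only imperfectly, especially at low counts, and my control transcripts show that enrichment worked without showing that it is quantitatively stable.

If stress changed nothing, would I get zero? Only if MeTDiff's p-values are calibrated. Its beta-binomial model estimates variability peak by peak and relies on a large-sample test, so underestimated variance can make noise look significant. Seven animals and balanced batches help, but pull-down differences move many peaks together, and adjustment cannot repair optimistic p-values. Across roughly 10,000 peaks, just 1% wrongly passing gives 100 calls. Real changes, diluted across cortical cell types, are probably small, and few would be detectable.

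I therefore expect my tally to overstate the changes I have really detected, possibly consisting mostly of false positives, while still missing subtle ones. It won't estimate the true total. I'll rerun the pipeline with labels shuffled within batches and with unstressed animals split against each other, compare against a DESeq2 or edgeR fraction-by-condition interaction model, and check surviving sites with an antibody-independent assay.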